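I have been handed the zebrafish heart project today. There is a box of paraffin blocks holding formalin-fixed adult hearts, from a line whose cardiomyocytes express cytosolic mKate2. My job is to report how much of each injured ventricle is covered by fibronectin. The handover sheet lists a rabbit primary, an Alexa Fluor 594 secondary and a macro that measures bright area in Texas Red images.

My instinct is that the solvents and hot wax will have killed the reporter, but I cannot rely on that. mKate2 can come through the whole process still glowing, without any antibody. Its excitation peak, about 588 nm, practically coincides with my secondary's. Muscle fills most of a ventricle, so the macro could report mostly muscle and call it fibronectin.

I only know of qualitative evidence from mouse airways, so I need to look at fish myself. I will dewax and rehydrate one transgenic heart section and one from an equally injured, identically processed nontransgenic fish. Both get just DAPI, and I will photograph every channel with exposure and contrast locked. Muscle autofluoresces anyway, so what counts is additional cytoplasmic signal in the transgenic.

Unless that pair clears the red channel, I will switch to an Alexa Fluor 647 secondary. The same two slides will guide my threshold, and the unstained transgenic must score close to zero at 647. I will also test the antibody's specificity on nontransgenic hearts before running the macro.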